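A malaria screener would naturally suppose that as many parasites after treatment as before means a useless drug. But damaged dormant parasites remain countable until cleared from their liver cells. At doses that harm those cells, counts often rebound, possibly because clearance fails. Notice what is general here: the measurement needs work from the cell, and the treatment can change that work.

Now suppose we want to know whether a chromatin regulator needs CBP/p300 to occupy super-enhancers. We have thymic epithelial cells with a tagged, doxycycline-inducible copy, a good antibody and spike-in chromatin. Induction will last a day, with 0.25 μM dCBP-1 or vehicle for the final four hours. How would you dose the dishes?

Ask what work these drugged cells must do for us. They must express the transgene, and any shift in that work will be credited to binding. The liver cell may help clear what is counted, whereas ours makes it. You might expect removing a coactivator to lower production, but even brief CBP/p300 degradation can raise it. That's known from one line, and no analogy would have told you. More protein binding more weakly could give an unchanged signal, and another effective drug would look inert. Spike-ins can't help, because the extra protein really does bring down extra DNA.

The screener lowers the drug dose. We need our cofactor gone, so we adjust the inducer. Measure nuclear tagged protein by quantitative immunoblot on exactly this schedule. If the arms differ, titrate doxycycline in the degrader dishes until they equal the vehicle dishes, ideally near physiological expression. Then do the ChIP, confirming both the match and the depletion in those same cells.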